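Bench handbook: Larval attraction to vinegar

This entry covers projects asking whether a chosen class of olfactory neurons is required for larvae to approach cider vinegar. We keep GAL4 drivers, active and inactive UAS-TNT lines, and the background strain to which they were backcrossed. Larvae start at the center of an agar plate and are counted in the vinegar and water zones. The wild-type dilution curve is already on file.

1. Cross each TNT line to both the driver and the background strain. Even backcrossed active TNT may reduce attraction by itself, which inactive TNT cannot reveal.

2. Pilot the three controls, and fix the lowest concentration that attracts all strongly and similarly. A dose that saturates wild type may be inadequate for driverless active TNT. Evidence covers only one other odorant, so vinegar needs checking.

3. Run all four genotypes together. Claim a requirement at that dose only if silenced larvae score significantly below both active TNT alone and driver with inactive TNT, because either transgene could otherwise explain the loss.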